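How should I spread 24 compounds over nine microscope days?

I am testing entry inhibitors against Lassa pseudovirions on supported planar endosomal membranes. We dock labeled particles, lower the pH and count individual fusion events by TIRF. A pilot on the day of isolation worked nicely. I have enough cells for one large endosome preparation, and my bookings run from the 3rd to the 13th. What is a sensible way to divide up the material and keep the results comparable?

Docking counts can stay normal on a membrane that has lost its ability to support fusion. Endosomes thawed from −80 °C can give exactly that membrane, so making the usual frozen aliquots could cost you the whole screen.

Keep your preparation at 4 °C, and tell anyone helping with the isolation beforehand. It should last up to two weeks, which covers your bookings if you isolate on the 2nd. Form membranes as you need them.

While the material is fresh, confirm that the membrane is smooth and record efficiency as fused particles divided by docked particles. Repeat both checks with vehicle at every booking. Score each compound as 1 − (treated efficiency / that day's vehicle efficiency).

Expect to lose roughly a quarter of the fusion by two weeks, which calls for about a third more docked particles. That estimate rests on limited evidence, so let your daily controls set the counts. If vehicle particles bind but stop fusing, inspect the membrane and ask whether the tube ever froze.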